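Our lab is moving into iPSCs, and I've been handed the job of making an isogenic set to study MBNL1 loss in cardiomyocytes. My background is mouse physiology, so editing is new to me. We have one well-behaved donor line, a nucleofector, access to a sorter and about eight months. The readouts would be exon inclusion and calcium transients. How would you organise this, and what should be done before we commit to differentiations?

I would make three homozygous knockout clones and three unedited clones from the same workflow, using Cas9 protein and synthetic guides. Allow one month for preparation, three for editing and validation, and four for differentiations, including a failed batch.

First, bank the donor line, check its karyotype and sequence the target region. Choose three guides in an early constitutive coding exon, checking for alternative starts and avoiding matches to MBNL2. Nucleofect about 200,000 cells with 40 pmol Cas9 and 100 pmol of each guide separately, then recover with 10 µM Y-27632. Estimate editing by Sanger sequencing and ICE after three days. Sort the best two pools into two or three 96-well plates each, with CloneR or CEPT. If survival is poor, plate sparsely and pick colonies.

Genotype 24 to 48 clones, keeping knockouts from both guides. Two different frameshifts are reassuring, because an apparently homozygous edit can hide a large deletion. Freeze heterozygotes too if dosage interests you.

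Before committing, confirm protein loss, pluripotency markers, identity, a normal karyotype and freedom from mycoplasma. Check for 20q11.21 gain, which karyotyping misses, sequence the top predicted off-target sites, and bank ten vials per clone. MBNL1 is low in iPSCs, so a blank western proves little until repeated in a small batch of differentiated cells. On that blot, check that the unedited clones have about as much MBNL1 as the parent differentiated alongside, since a control that happens to express much less could understate the knockout's effect.

Meanwhile, practise differentiation on the parent, as this is the likeliest delay. Titrate CHIR99021 over roughly 4 to 12 µM, aiming for over 80% troponin T positive cells, and pilot both assays.

Then run at least three independent differentiations with genotypes side by side, assaying at a fixed age around day 30 to 40. Measure TNNT2 exon 5 and INSR exon 11 inclusion by RT-PCR, and record calcium at 37°C with pacing, treating clones and batches as your replicates. These cardiomyocytes are fetal-like and MBNL2 can compensate, so if effects are small, try longer maturation or MBNL2 knockdown.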